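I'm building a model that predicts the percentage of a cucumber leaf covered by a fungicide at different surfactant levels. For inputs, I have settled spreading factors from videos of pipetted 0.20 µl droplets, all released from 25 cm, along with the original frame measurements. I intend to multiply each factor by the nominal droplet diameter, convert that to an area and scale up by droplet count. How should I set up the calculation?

Your conversion needs changing before you scale up. Surfactant droplets may leave a pipette with air inside, especially from stronger mixtures, which inflates their filmed diameter and depresses the factor. Multiplying by the nominal diameter carries that error into your model and could reverse its predictions.

Multiply each factor by that same droplet's filmed pre-impact diameter to recover D. Use πD²/4, or preferably a traced overhead area, as coverage per 0.20 µl. Normalise D only by the volume-derived 0.726 mm. The bubble effect is thinly documented, so review your videos and validate spray predictions separately.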